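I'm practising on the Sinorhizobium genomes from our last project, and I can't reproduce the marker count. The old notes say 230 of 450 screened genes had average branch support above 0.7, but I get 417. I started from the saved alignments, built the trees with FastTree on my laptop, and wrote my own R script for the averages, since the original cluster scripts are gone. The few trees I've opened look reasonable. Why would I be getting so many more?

Most likely you're comparing different kinds of support. FastTree reports SH-like local supports, which often run much higher than IQ-TREE's SH-aLRT or standard bootstraps, so if the cluster run used either, the same 0.7 cutoff could now pass nearly every gene.

Check your script first by averaging one tree by hand. Use only internal node labels, drop blanks and keep true zeros, since losing those inflates the mean.

Then look for an old tree or log, where whole-number supports up to 100 would suggest bootstraps, and decimals on that scale SH-aLRT. Failing that, run 20 to 30 random alignments through IQ-TREE with -m MFP -fast -alrt 1000 and filter at 70. If about half pass, the method probably explains the gap, so rescore all 450 that way. If nearly all do, try bootstraps with -m GTR+G -b 100 (assuming nucleotides), then check whether the saved alignments are the versions originally screened.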